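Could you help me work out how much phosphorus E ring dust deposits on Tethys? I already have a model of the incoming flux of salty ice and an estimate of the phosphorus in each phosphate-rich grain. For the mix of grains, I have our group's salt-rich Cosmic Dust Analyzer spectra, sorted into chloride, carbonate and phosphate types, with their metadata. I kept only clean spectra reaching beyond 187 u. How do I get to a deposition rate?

First split your spectra by what started the recording. Ion triggering usually removes Na⁺, which phosphate grains seem to need to be labeled salt-rich. The other two types survive on their cluster peaks, and your quality screen cannot recover the losses.

If the phosphate detections strongly favor impact triggering, calculate their fraction with both counts taken from that mode alone. Multiply it by the salty grain flux and the phosphorus per grain. Pooling modes may give little more than a third of the true rate. The mechanism is unconfirmed, so check which types stay salt-rich after you trim away Na⁺ and everything lighter.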